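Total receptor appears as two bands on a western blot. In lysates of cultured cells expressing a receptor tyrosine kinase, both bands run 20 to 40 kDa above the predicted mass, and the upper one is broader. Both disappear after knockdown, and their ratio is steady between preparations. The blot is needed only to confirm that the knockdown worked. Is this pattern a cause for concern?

No, this is the normal pattern for a receptor tyrosine kinase, and the loss of both bands is good evidence that your knockdown worked and that the antibody recognizes the right protein.

Predicted mass counts only the amino acids, whereas these receptors are usually heavily glycosylated, which readily adds 20 to 40 kDa. The usual assignment is as follows:

- The lower, sharper band is the immature receptor, which carries fairly uniform high-mannose sugars and has yet to be processed in the Golgi.
- The upper, broader band is the mature form that reaches the cell surface. Its complex sugars vary from molecule to molecule, which spreads the band out.

A steady ratio fits with consistent processing between preparations. You don't need glycosidase digests or a second antibody for your purpose, because the conclusion holds whichever form each band represents.

To put a number on the knockdown, measure both bands together in one box on an unsaturated exposure, normalize to total protein or a loading control, and compare with the non-targeting control. Keep both bands and the size markers in the figure, describe the doublet as consistent with mature and immature glycoforms, and carry on with your experiment.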